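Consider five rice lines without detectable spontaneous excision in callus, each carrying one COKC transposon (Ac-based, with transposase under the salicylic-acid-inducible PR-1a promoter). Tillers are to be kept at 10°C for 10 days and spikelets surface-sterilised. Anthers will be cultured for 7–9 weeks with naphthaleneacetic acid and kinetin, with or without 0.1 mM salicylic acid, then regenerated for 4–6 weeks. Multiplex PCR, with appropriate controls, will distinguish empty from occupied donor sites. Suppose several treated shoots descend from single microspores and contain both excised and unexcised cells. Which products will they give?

Let's start with one microspore carrying COKC at its donor site. If the element left before the first division, every descendant would inherit an empty site. If it leaves later, as the callus grows, only that cell's descendants do, while the others keep the occupied site. Our shoots contain both kinds of cell, so their DNA contains both templates, whether or not the chromosomes have doubled.

Could chilling or weeks of culture mobilise the element without salicylic acid? PR-1a can respond to stress, so we should consider it. But these lines show no detectable spontaneous excision in callus, and our untreated anthers undergo the same chilling and culture. Background would have to approach the treated frequency to mislead us, which is unlikely and would show in that comparison. Either way, the trigger doesn't change which templates a mosaic shoot contains.

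We could also miss a very small sector, but PCR should detect both populations when each is reasonably represented in the sampled tissue.

So we expect both the empty-site and occupied-site products from each shoot, with intensities depending partly on the sectors sampled. Given their single-microspore origin, we read the two bands as mosaicism from excision during development in culture, rather than inherited heterozygosity.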